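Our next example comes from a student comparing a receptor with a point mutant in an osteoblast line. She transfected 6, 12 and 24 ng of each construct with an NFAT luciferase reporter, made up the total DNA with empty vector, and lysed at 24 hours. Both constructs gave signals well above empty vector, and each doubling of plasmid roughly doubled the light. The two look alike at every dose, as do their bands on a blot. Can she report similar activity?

A reporter can tell two proteins apart only while more input still produces more light. When two active variants are heavily overexpressed, the response may level off within a day, so the weaker catches up and even a threefold difference can vanish. Faced with that, you would repeat the experiment with lysis at around 9 hours, or with much less plasmid.

But look at what happened when she doubled the DNA. The signal doubled too, for both constructs. Her assay is plainly below its ceiling, and a substantially stronger receptor would have had room to show itself. Her 24-hour plate is fine, and she needs no earlier harvest.

So she does the ordinary calculation. At each dose, she divides each construct's signal by the empty vector signal, then divides the mutant's induction by the wild type's. The matching bands tell her that unequal expression is not disguising anything. She reports similar activity for this reporter and cell line, giving the time, the doses and the spread among replicates.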